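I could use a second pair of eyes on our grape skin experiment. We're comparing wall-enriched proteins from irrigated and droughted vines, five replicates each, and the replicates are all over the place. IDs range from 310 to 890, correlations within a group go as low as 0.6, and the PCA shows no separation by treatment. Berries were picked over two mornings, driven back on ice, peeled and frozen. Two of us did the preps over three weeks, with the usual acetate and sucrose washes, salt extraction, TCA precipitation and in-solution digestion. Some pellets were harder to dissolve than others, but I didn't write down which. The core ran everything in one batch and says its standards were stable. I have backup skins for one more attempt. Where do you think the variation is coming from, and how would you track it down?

I suspect uneven recovery from the TCA pellets, made worse by grape tannins and pectin. Operator or prep date comes next, then ripeness and picking morning. I'd leave the backups frozen while checking in this order:

1. Color the PCA by operator, prep date, picking morning and ID count. If the first component follows IDs and total signal, suspect recovery or loading. Clustering by person or morning points to handling or sampling.
2. Ask the core for chromatograms and missed cleavage rates. Weak signal suggests losses, while poor cleavage suggests tannin carryover or incomplete dissolution.
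3. Boil any leftover pellet residue in SDS buffer and run a gel. More protein left behind in the poor samples would largely settle it.
4. Split one extract from store-bought grape skins, and have both people compare TCA with ultrafiltration followed by S-Trap digestion, in triplicate. Desalt before adding SDS, and aim for correlations above 0.9.

Use the winner on the backups, with PVPP during grinding, one operator, both treatments in every batch and equal measured peptide loads. If you keep TCA, air-dry pellets only briefly. Include a pooled sample prepared three times. If those agree while the vines still scatter, the variation arose before extraction, so check any Brix and water potential records.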